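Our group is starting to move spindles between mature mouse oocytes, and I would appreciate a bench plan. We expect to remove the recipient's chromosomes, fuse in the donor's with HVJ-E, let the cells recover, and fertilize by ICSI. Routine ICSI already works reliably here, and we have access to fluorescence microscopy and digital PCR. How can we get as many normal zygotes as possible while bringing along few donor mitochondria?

The main change I recommend is to fertilize the recipient before you operate on it, and then replace its spindle right away. The surgery can itself activate an oocyte, HVJ-E notwithstanding, so a recovery interval allows meiosis to resume with no sperm inside. Starting with ICSI can preserve a fertilization rate close to your routine one. Keep batches small enough that nothing waits between steps.

1. Perform ICSI on the intact recipient, steering clear of the spindle.
2. Begin a 5–10 minute incubation in cytochalasin B immediately. Keep it to about 2.5 µM, because residue can interfere with polar body release.
3. Enucleate with a pipette measuring 15 µm internally.
4. Take up the donor spindle in a 12 µm pipette. Carry it to a drop containing five parts 10% polyvinylpyrrolidone, three parts serum substitute, and two parts cytochalasin medium. Push out the spare cytoplasm on one side and swing it away, then repeat on the other, leaving the membrane whole. This sheds donor mitochondria.
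5. Without waiting, bathe half the karyoplast in HVJ-E for 40–60 seconds. Insert it under the zona and press it to the oocyte for 3–5 minutes.
6. Wash the fused oocytes extensively and return them to culture.

For normal fertilization, count zygotes having both two pronuclei and a second polar body, and divide by the number reconstructed. Always include an ICSI-only dish. For carryover, divide spindle-donor mitochondrial DNA copies by all mitochondrial copies in your digital PCR.

Support for this order comes mainly from one laboratory, and others have had mixed outcomes. Oocytes collected earlier than 16–18 hours after hCG may also gain less. Check it yourself with roughly 80 oocytes per order, matched for age within each session. Tubulin and DNA staining of a few recovered, uninjected reconstructions will show whether yours are leaving metaphase early.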